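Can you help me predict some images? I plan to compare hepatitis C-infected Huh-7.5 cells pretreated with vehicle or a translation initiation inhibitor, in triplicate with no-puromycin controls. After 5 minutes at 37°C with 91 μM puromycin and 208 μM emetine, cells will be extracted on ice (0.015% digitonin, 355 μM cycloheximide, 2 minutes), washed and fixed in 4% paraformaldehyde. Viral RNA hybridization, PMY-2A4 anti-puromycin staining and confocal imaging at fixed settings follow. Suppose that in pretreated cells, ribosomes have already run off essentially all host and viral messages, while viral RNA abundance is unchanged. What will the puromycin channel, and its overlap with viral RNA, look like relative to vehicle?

Let's follow what makes puromycin stay in a cell. The ribosome joins it covalently to a nascent chain, and emetine stalls elongation while still allowing that reaction. Vehicle cells have plenty of chains to label. After complete run-off, we have essentially none, and neither emetine nor cycloheximide can put ribosomes back into elongation.

Could unincorporated puromycin stain anyway? The antibody recognizes puromycin itself, and the free drug has an amine that fixative could capture. But it is small and soluble, and we permeabilize and wash before fixing. To hide the difference, the residue would have to rival the labelling of the cell's whole translating ribosome pool. Weak, reversible binding is unlikely to retain that much, so we expect a faint background at most.

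We should also ask whether labelled chains stay where they were made. Puromycylated peptides can leave ribosomes even with emetine present, and five minutes is ample for diffusion across a cell. Extraction removes many soluble products, but those retained needn't be at their birthplace. That limits what overlap means in vehicle cells, although it cannot generate signal in cells that had no chains to label.

So in vehicle cells we expect broad, granular cytoplasmic puromycin staining, mostly from host translation, overlapping a subset of viral RNA spots. In pretreated cells, that channel should fall close to the no-puromycin control, while viral RNA spots remain similar in number. The fraction of RNA spots with puromycin signal should collapse to background, provided we use the same threshold for both conditions. That shows the staining depends on translation, although an individual overlap in vehicle cells doesn't prove that particular genome was being translated.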